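What does a mutant's failure prove? The gene regulator YAP is given the S94A mutation to detach it from its partner TEAD. This also loosens its association with SRF, so mammary cells lose responses that removing TEAD actually increases. When two functions share a part, the targeted one gets credit for both.

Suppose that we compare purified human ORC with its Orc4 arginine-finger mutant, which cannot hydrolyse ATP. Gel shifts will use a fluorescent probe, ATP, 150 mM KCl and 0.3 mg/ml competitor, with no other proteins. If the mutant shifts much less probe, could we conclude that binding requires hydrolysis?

We could not. Hydrolysis corresponds to TEAD binding, and the response of DNA binding to bound ATP corresponds to the overlooked SRF contact. Losing that response would make hydrolysis look necessary.

Budding yeast Orc4-R267A footprints normally in mild conditions, yet in this buffer it lacks wild type's roughly sevenfold stimulation by ATP. Findings for the human mutation agree, although the size may differ. Yeast wild type binds well with ATPγS, so test that route.

1. Run both human complexes with ATP, ATPγS and no nucleotide, pretreating the last reactions with apyrase.
2. Below saturation, divide binding with ATP by binding without it. A ratio near one means no stimulation.
3. If wild type binds well with ATPγS, use that combination, and don't blame the mutant's defect on hydrolysis.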